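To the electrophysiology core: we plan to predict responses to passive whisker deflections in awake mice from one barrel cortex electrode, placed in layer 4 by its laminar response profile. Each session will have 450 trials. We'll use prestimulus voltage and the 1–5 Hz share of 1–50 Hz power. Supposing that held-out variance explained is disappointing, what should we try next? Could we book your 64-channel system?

A misplaced electrode would be the first suspect, but your laminar profile already locates it in the most useful layer.

Look instead at where you reduce a rich signal to one number, using boundaries drawn for another preparation. If those boundaries exclude useful variation, adding sensors and processing them identically just repeats the omission.

Here the boundary is 5 Hz, a legacy of anesthetized recordings. It loses information in awake mice, probably because their state changes extend to about 20 Hz. You could pay for a larger system and wrongly decide that the responses are mostly noise.

Tune the band on your existing channel first. In this preparation that typically lifts variance explained from around 0.18 to around 0.27, whereas extra channels add nothing. Reserve 30% of each session's trials, and use five-fold cross-validation on the remainder to compare several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Don't stop at 10 Hz, since the optimum is often near 1–27 Hz. Score the chosen and original bands on the reserved trials.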